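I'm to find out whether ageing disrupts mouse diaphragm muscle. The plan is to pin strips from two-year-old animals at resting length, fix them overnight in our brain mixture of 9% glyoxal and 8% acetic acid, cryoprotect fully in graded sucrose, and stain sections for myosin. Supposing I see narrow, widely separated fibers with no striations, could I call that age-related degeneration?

Ice damage is what people usually blame for gaps, but full cryoprotection makes it an unlikely explanation. My difficulty is that I'd be judging structure through a treatment chosen for quite another tissue. Processing that is faithful in its original setting can deform a new specimen, and the deformation may resemble disease.

This particular mixture shrinks mouse heart fibers and wipes out their sarcomere staining, for reasons that aren't understood. Diaphragm is also striated muscle, which is grounds for suspicion, though no proof. I could end up attributing the fixative's work to age, so those images alone would establish nothing.

For mouse heart, the starting point is 3% glyoxal in PBS with no acid or ethanol, since even 0.8% acid badly weakens junctional staining. I'll start there too, using 3 mL of 40% stock and 37 mL PBS overnight at 4°C. I'll divide young and old diaphragms among that solution, the same with 0.8% acid, the brain mixture, and brief and overnight paraformaldehyde. An artifact should follow the fixative even in young muscle. I'll credit ageing only if the difference holds in the acid-free strips.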